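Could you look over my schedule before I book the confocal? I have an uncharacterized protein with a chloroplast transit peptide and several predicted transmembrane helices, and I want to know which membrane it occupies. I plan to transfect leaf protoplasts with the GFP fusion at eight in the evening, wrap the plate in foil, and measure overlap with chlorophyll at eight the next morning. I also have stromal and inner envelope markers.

The foil could change your answer. Darkness permits chloroplast import but can strand a thylakoid protein in the stroma. This is established for only one protein, so check yours by dividing the washed cells between two plates of W5. Wrap one and leave the other under growth lights, both for 12 hours at 22 °C. Raise donors on a reversed cycle so those hours are their daytime. Include both markers in each condition. If illumination brings the fusion onto chlorophyll while the stromal marker stays separate, report the illuminated location.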